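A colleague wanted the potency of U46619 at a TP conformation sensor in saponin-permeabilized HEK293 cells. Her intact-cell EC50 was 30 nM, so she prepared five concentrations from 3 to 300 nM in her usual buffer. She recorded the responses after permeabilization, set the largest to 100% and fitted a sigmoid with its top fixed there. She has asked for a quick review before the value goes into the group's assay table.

The value should wait, because this series may stop well short of saturation. Prostanoid receptors often lose affinity on permeabilization, and neither an unamplified readout nor matched buffer protects against that. For a sensor in saponin-treated cells, allow for a five- to tenfold higher EC50, here 150 to 300 nM. In membranes, allow for 10- to 30-fold. Her highest dose may have produced just half to two thirds of the true maximum, and calling it 100% pulls the fitted EC50 down towards the value she expected.

I recommend repeating the experiment as follows.

1. Locate the curve. Give one permeabilized sample 300 nM and then a saturating dose. Divide the first response by the second to obtain f. Assuming a Hill slope of one, EC50 = 300 nM × (1 − f)/f. An f of 0.91 means no change, whereas 0.50 means a tenfold shift.
2. Widen the series, which is the essential repair. Use 10, 30, 100 and 300 nM, then 1, 3, 10 and 30 µM, solubility permitting. Recentre if the pilot calls for it.
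3. Record intact cells in the same session. The expected factors come from one laboratory and findings elsewhere are mixed, so she needs her own comparison.
4. Confirm that each preparation levels off before normalizing it.
5. Examine the raw baselines and amplitudes. A nearly flat curve could mean that the sensor is already active, which extra agonist may not fix.
6. If potency moves, test whether affinity changed by fitting exponentials to agonist washout or comparing antagonist Schild plots. Faster washout or a lower pA2 would support weaker binding.

The table should then carry separate entries for intact and permeabilized cells, each labelled with its preparation.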